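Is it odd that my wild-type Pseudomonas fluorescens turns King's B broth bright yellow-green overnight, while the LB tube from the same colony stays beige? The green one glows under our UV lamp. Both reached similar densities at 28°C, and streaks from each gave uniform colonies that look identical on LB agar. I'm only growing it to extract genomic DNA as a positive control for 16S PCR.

Not at all, that is just what a healthy P. fluorescens should do. The yellow-green pigment is pyoverdine, the fluorescent siderophore that gives the species its name. Cells secrete it when iron is scarce, and King's B is low in available iron and was designed to bring it out. LB supplies enough iron to largely repress production, so it stays beige. Your matching streaks also fit a pure culture.

Either tube will give good DNA. I'd use the LB one, pelleting about 1 mL and following your kit's Gram-negative protocol. Around 1 to 10 ng of DNA per 25 µL PCR is plenty. Freeze it in small diluted aliquots, and add it last, after closing the sample and no-template tubes, since 16S primers will readily amplify any carryover.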